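Near 377 nm, a flavoprotein's radical absorbs strongly enough to be counted by fitting reference spectra of the separate proteins. A binding partner can weaken that absorbance, possibly by shielding the flavin. The references cannot change, so the fit reports too few radicals.

Animal trackers meet a related problem when they impose Gaussian scatter on movement. One wild frame then becomes overwhelming evidence of a new behaviour, and long bouts are chopped into short ones. Both models express a faulty premise through whatever they may adjust.

**Worked case.**

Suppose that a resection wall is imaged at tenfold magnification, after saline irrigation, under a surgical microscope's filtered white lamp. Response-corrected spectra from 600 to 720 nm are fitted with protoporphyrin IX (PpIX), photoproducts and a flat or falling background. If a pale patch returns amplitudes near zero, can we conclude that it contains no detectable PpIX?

Here the premise is the background's direction, and the PpIX amplitude must adjust, as the radical count and the switches did. Some lamp light passes the excitation filter and reflects from tissue. It increases with wavelength and can outweigh the declining autofluorescence. A background forbidden to follow it overshoots at shorter wavelengths, where PpIX chiefly emits, and probably conceals weak signal. The patch cannot yet be called negative.

Unlike the radical, PpIX needs no second instrument to resolve this. Refit with a straight background whose slope may be positive or negative. Obtain each pixel's 99.99% confidence interval from its own fit, and count PpIX as detected where that interval excludes zero. Elsewhere, report it as undetected and give the upper limit.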